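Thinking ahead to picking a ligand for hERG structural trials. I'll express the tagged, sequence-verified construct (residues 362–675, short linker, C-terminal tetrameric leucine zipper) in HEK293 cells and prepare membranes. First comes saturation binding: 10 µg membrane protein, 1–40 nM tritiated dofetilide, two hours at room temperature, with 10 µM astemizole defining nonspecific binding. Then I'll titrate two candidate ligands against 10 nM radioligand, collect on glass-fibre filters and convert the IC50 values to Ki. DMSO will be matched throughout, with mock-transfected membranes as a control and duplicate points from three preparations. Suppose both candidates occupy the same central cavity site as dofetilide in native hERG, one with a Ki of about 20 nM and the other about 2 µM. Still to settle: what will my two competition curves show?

The obvious expectation is two complete displacement curves, about 100-fold apart. For competition at one site, IC50 = Ki × (1 + radioligand concentration/Kd). Taking a rough dofetilide Kd of 5–10 nM, the midpoints should be about 40–60 nM and 4–6 µM. Both curves should have slopes near one and fall to the astemizole-defined background.

What could undo this is the replacement of the cytoplasmic domains, if it prevented assembly or distorted the cavity. However, residues 362–675 retain the voltage sensor, pore helix, selectivity filter and S6, including the key drug-binding residues Tyr652 and Phe656. The zipper supplies the tetramerisation support lost with the C terminus. The deleted regions strongly affect gating kinetics, especially deactivation, but these membranes have no sustained voltage and will equilibrate for two hours, so those kinetics matter little.

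The saturation experiment also tests the relevant property before either candidate is added. Saturable, nanomolar dofetilide binding that is absent from mock membranes requires an assembled pore with an intact cavity. A badly folded construct would fail at that stage, and both candidates use that same site.

I therefore expect the straightforward reading to hold, allowing for modest shifts in absolute affinity. The curves should be parallel and about two log units apart, giving Ki values near 20 nM and 2 µM using my measured Kd. The tighter ligand is the one to take into structural trials.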